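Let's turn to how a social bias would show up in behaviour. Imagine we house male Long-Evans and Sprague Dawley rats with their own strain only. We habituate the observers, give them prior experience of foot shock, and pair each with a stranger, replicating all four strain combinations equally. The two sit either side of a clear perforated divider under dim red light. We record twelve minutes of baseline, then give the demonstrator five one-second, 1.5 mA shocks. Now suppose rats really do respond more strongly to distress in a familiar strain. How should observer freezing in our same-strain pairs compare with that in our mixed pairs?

We should see more observer freezing in the same-strain pairs than in the mixed pairs once the shocks begin.

Our housing makes each rat's own strain the only familiar one, and using strangers removes any effect of knowing the individual. Twelve minutes beside a perforated divider gives ample opportunity to smell the partner, and prior shock experience primes observers to freeze at its distress.

We might wonder whether ordinary strain differences could distort the comparison, since albino Sprague Dawley rats see less well, and the strains may differ in how much they call or freeze. However, with all four combinations equally replicated, each strain supplies half the observers and half the demonstrators in both kinds of pair. A general tendency to signal or freeze more therefore contributes equally to both averages, and odours and calls cross the divider whatever the observer's eyesight.

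We therefore expect little freezing at baseline, followed by a rise in both groups that is larger, on average, when the demonstrator belongs to the observer's own strain.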